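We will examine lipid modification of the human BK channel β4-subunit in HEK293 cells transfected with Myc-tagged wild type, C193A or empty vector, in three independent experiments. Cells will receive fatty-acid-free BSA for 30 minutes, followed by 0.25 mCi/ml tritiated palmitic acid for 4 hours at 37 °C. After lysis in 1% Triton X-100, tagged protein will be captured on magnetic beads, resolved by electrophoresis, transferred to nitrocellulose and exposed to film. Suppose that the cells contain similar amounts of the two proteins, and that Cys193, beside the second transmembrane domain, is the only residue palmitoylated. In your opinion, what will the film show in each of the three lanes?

Let's follow the tritium. We add palmitate, some of which stays bound to BSA, while the rest enters cells and becomes palmitoyl-CoA. Most of that goes into lipids, and a small share goes onto cysteines. Some is oxidized, so could label reappear in amino acids and light up the mutant's backbone? Over four hours, most oxidized tritium ends up in water, and any labelled amino acids are heavily diluted by the medium. We'd expect a trace at most.

Next we lyse and capture. Triton should recover this small membrane protein adequately, other palmitoylated proteins mostly wash away, and free lipid runs at the gel front. We might worry that a missing mutant band just means missing protein, but that would need a many-fold shortfall. We're told the amounts are similar, and changing Cys193 shouldn't affect Myc capture. A Myc blot of the eluates will confirm recovery.

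Then we have to keep the label attached and detect it. The thioester can be cleaved by boiling in strong reducing agent, so we elute gently. Tritium's beta particles travel only micrometres, which is why transfer to a membrane helps, but we still want a low-energy intensifying screen or scintillant, no plastic wrap in between, and probably weeks of exposure at −80 °C. These details govern how strong the band is, and they don't favour either construct.

So we expect a band in the wild-type lane at the size of tagged β4, roughly 25 to 35 kDa and possibly broad or doubled by glycosylation. The C193A lane should have essentially no band there despite containing the protein, because its only acceptor site is gone. The empty-vector lane should be blank at that position too, with any faint nonspecific background shared across all three lanes.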